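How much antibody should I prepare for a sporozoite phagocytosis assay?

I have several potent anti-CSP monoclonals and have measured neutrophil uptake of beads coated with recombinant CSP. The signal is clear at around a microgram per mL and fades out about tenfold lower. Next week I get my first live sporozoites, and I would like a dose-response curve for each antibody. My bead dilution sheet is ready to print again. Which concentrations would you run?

Write a new sheet centered on low ng/mL doses: try 125, 25, 5, 1, 0.2 and 0.04 ng/mL, plus a no-antibody control. Live sporozoites can be taken up well at roughly a hundredth of a clearly active bead dose, or less. Your old series could therefore miss the rising part of the curve, and its upper doses may kill parasites directly.

The true midpoint isn't established, so treat this run as range-finding. Go lower if every dose gives high uptake. Go higher, checking viability, if the curve is still climbing at the top.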